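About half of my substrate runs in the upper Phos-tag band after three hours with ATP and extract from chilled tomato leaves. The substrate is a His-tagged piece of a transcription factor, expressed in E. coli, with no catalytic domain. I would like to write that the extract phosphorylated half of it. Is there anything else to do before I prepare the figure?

Measure the starting shift first. Bacteria can phosphorylate even a noncatalytic fragment, so your extract may account for all, some or none of that band. How often this occurs is unclear, so run your stock with and without phosphatase. If it has a phosphatase-sensitive slow band absent from ordinary gels, dephosphorylate the batch with untagged enzyme, unless your kinase requires priming phosphate. Repurify on Ni-NTA so that phosphatase cannot oppose the reaction. Then repeat the assay with a time-zero sample, and report the final upper/(upper + lower) fraction minus the initial one.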